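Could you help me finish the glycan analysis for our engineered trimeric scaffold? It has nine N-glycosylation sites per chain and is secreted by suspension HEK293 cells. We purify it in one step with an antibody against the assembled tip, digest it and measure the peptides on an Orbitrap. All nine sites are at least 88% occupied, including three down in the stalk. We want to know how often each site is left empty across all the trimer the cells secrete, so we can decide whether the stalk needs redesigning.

I would make that decision on trimer purified by tag capture and size exclusion. Your antibody needs a particular conformation, so it may collect a subpopulation that differs anywhere on the molecule, stalk included. Occupancy can be inflated by around 20 percentage points or more, and a site that looks 10% empty could be 30% empty overall. Missing glycans may accompany folding defects that weaken capture, although that is unproven. More runs on the same column would repeat the bias.

Here is the plan.

1. Keep all secreted trimer as your stated population. Your present numbers would suffice if you cared only about the antibody-purified product.
2. Add a His tag and run at least two independent productions. Divide each harvest between the antibody column and nickel resin.
3. Put the nickel eluate through size exclusion, since it will also contain any monomers and dimers. Check the trimer peak on a native gel. This confirms size without establishing native folding.
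4. Digest and measure both portions identically. For each site, calculate glycosylated signal / (glycosylated signal + unglycosylated signal).
5. Set each of the nine differences between routes against the variation between productions. An average could bury two affected sites among seven that agree.
6. Base the redesign on the nickel-route values, and put the purification route on every figure.

For a further check, recover and analyze the trimers that pass through the antibody column. If it retains a fraction f of trimers, overall occupancy should equal f × bound occupancy + (1 − f) × unbound occupancy.

Until then, present your data as antibody-purified trimer and say that overall vacancy may be substantially higher. Please don't apply a standard correction. The evidence is narrow, and an antibody hindered by a glycan could shift the result the other way. Neither route will reveal chains degraded before secretion.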